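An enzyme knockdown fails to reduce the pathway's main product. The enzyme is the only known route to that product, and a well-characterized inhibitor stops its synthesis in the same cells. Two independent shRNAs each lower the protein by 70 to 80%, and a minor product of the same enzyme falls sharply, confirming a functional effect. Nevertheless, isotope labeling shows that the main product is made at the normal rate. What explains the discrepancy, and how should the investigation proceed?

Most likely the enzyme is in excess for the main reaction, so the remaining 20 to 30% can carry normal flux. Its substrate may also accumulate and drive the residual enzyme faster, or feedback inhibition may ease. The minor product probably comes from a poorer substrate or a branch without that buffering, so it tracks enzyme abundance. Its fall shows that the knockdown works, but not that the enzyme has become limiting for the main product. The inhibitor simply removes more activity.

The quickest test is to titrate the inhibitor in control and knockdown cells, measuring both products with a short labeling pulse in the linear range. Spare capacity predicts that knockdown cells lose main product synthesis at lower doses, and that the minor product falls first in controls. Measure the immediate substrate and its isotope enrichment too, since this reveals compensation and checks the calculated rate.

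Then push depletion beyond about 95% with CRISPR knockout, or a degron if the product is essential, and rescue with wild-type and catalytically dead enzyme. Supplying the product may keep null cells alive. Sample closely as the protein declines, since flux can hold steady and then fall steeply. Whether and where that happens varies between systems, so check by plotting both synthesis rates against measured residual enzyme.

If synthesis persists in a verified null and remains inhibitor-sensitive, look for a paralog or another enzyme that the drug also hits. I wouldn't chase that first, or try more shRNAs of similar strength.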